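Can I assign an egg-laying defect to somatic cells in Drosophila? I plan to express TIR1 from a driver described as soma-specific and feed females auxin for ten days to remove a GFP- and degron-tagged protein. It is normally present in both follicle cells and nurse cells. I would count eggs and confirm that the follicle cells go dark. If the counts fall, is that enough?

Measure the protein in the nurse cells too before assigning a tissue. In C. elegans, the nominally somatic eft-3p::TIR1 driver can deplete germline protein during prolonged auxin treatment, although findings differ among labs. For your flies this is only a risk, but follicle-cell images cannot exclude it. Compare germline fluorescence after ten days with and without auxin, and include tagged females lacking TIR1. If it is preserved, attribute the defect to somatic loss. If it falls or is unreadable, withhold that claim until another driver or shorter feeding lowers egg counts with demonstrable germline sparing.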